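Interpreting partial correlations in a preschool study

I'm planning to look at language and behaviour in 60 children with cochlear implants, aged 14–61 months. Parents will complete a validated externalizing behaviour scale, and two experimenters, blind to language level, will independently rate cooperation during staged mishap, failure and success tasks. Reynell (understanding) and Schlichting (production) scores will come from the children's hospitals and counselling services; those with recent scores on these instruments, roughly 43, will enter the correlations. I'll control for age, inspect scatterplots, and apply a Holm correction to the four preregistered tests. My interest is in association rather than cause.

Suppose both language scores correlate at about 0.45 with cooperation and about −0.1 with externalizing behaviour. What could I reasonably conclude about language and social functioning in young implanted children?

From the child's position, the session involves meeting an unfamiliar adult, waiting, and then working out what is wanted when something goes wrong. A child who follows speech poorly may miss a prompt and appear less cooperative. This could contribute to the correlation, but it would make the result an artefact only if ratings mostly reflected understanding of instructions. Visible mishaps and successes also invite nonverbal responses, and following a partner is part of everyday cooperation. The main consequence is that cooperation should not be equated with willingness.

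The child also arrives with or without a recent language score. The roughly 17 without one may be younger or harder to test. Age adjustment addresses part of this, and a difference in average functioning would not itself create a correlation. Manufacturing 0.45 from nothing would require strong selection on language and cooperation jointly, which is unlikely when availability largely reflects clinic schedules and test choice. Losing the least able children would more probably weaken it. Comparing included and excluded children's ages and behaviour scores will show how widely the result applies.

With 43 children, a partial correlation of 0.45 gives p of about 0.003, surviving Holm correction, with a rough 95% interval of 0.17 to 0.66. For −0.1, the interval is roughly −0.39 to 0.21. The reasonable conclusion is that, among implanted children with these assessments, better understanding and production are moderately associated with greater observed cooperation, allowing for age. No association with parent-rated externalizing behaviour is demonstrated, although a modest one remains possible.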